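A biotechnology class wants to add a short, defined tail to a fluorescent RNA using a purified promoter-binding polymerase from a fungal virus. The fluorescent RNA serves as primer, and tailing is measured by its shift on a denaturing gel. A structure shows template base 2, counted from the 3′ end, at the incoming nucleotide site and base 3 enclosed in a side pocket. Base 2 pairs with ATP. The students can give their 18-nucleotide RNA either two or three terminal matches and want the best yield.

**Which ending should they try first, and why?**

They should use two matches, placing the primer's end opposite the base in the incoming nucleotide site. Three would pair more stably in solution, but the protein has sequestered the third partner, so that primer may seat poorly.

**Would tailing in a mix without ATP validate the three-match design?**

No. Adding ATP could abolish it, probably by competing for the site opposite base 2. This need not generate any unprimed RNA. Evidence for the effect is limited and comes from a different polymerase, so the class should check directly. They should test both endings without ATP, provided the template permits extension, then with ATP, then with all four NTPs. Loss of product calls for a shorter overlap.

**How can they confirm that the chosen primer starts in the right place?**

They should withhold a nucleotide and calculate primer length plus last position copied, minus overlap. A stall after position 7 predicts 18 + 7 − 2 = 23 nucleotides. Misincorporation may add bands about two nucleotides longer.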